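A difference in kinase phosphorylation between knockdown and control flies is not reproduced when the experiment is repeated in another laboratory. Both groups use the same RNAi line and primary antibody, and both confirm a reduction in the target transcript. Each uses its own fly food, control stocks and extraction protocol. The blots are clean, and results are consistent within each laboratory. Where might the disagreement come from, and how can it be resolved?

The control stocks are my first suspect. Genetic background can shift basal phosphorylation, so the same knockdown can look different against one control and identical to another. Both laboratories should cross the same driver to a non-targeting control hairpin matched for background and landing site, and include the undriven RNAi line. If the readout is head phospho-AMPK after neuronal RNAi, check whether only one laboratory's control expressed a hairpin, since that alone may raise the signal.

Food comes next, because yeast and sugar levels set the baseline for many kinases and can mask or expose a real effect. Extraction is third, as anaesthesia, slow handling and active phosphatases can change the signal within minutes while still giving clean blots. Snap-freezing and homogenising directly in hot SDS buffer largely prevents this.

The quickest way to separate these is to exchange stocks and frozen flies. Each laboratory first extracts both sets of frozen flies and runs them on one gel. If the result follows the laboratory doing the extraction, the bench protocol is responsible. If it follows the flies, raise the knockdown and both controls on both foods in one incubator, with at least four independent crosses each, matching age, sex, density and collection time. Compare the controls directly, since normalising each to one hides the difference you're looking for.

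An effect that disappears against the matched control probably came from the original choice of control, usually its background. One that appears on only one food may be real diet dependence, worth confirming with a second hairpin or a rescue.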